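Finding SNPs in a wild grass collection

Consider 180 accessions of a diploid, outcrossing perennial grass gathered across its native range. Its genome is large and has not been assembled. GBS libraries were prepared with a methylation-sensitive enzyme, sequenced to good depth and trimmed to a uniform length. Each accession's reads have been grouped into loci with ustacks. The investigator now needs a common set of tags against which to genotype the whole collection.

The conventional choice, cstacks, can finish without complaint while losing most of the tags that accessions share. Deeply sequenced tags are especially vulnerable, so extra sequencing may lower the yield. Accumulated errors might make these loci resemble repeats, although that explanation is unproven. A lighter alternative is to treat each accession's loci as reads and cluster them again.

1. Extract all consensus sequences, naming each with its accession and locus number.
2. Combine them in an artificial FASTQ file, assigning every base the same high quality.
3. Run ustacks on this file with `-m 1`. This is the decisive step, and the minimum depth is one because even a lone record is a complete locus. Use `-M 2 -N 4` for this variable grass, whereas a uniform inbreeder would start at `-M 1`.
4. Count distinct accessions per cluster and apply a presence threshold, here 90 of 180.
5. Compare the survivors all-against-all with blastn, leaving one representative of each group with at least 98% identity. Otherwise, each allele attracts its own reads and a heterozygote appears as two homozygous loci. At a permissive presence threshold, this can hide half the SNPs.
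6. Align each accession's trimmed reads with Bowtie 2 and call SNPs with GATK, accepting genotypes with about eight reads or more. If read pairs were joined end to end, remove SNPs beside the join, where indels cause artifacts.

The approach rests on limited plant data and older program versions. Run cstacks with comparable settings, verify that almost all its shared tags reappear, and expect little improvement if it already works well. Shared tags should climb to a plateau across increasing read subsamples. If a looser presence threshold yields fewer SNPs, look for leftover allelic duplicates. Finally, try adjacent mismatch and identity values, choosing stricter ones when excess heterozygosity or conflicting genotypes within tags point to merged paralogs.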